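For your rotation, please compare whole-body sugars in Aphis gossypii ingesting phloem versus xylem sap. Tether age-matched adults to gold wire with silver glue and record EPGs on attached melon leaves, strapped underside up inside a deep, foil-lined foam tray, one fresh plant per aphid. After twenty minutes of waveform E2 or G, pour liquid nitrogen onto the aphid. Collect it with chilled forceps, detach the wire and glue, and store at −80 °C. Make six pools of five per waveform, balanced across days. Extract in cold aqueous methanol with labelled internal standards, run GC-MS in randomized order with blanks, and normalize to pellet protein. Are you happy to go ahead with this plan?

The sampling must capture each aphid in its assigned feeding state. E2 and G distinguish phloem from xylem ingestion, and freezing in place leaves almost no time for stylet withdrawal or further metabolism. The strapped leaf and deep tray limit movement and sample loss, while fresh plants prevent freezing damage from affecting later recordings. Tethering is shared by both groups, and removing the glue limits contamination.

Five small aphids provide little material, but their major sugars should be readily detectable, and pellet protein is a reasonable denominator. Gut contents and earlier meals will contribute, which is acceptable for a whole-body comparison, although differences cannot be attributed solely to the last twenty minutes of feeding.

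The more substantial concern is which sugars reach the detector. Routine derivatization and GC-MS work well for hexoses, sucrose and trehalose. Melon, however, transports much of its phloem carbohydrate as raffinose and especially stachyose, and aphids can build further oligosaccharides to lower the osmotic pressure in their gut. Fully silylated stachyose has a mass of roughly 1,700 daltons and may elute poorly, or not at all, under an ordinary metabolomics temperature program. The method could therefore miss an important part of the sugar specifically in phloem feeders, understating the difference between groups. Labelled glucose or sucrose would not reveal this loss, and the blanks would look normal. Digestion may reduce the amount of stachyose, but cannot be assumed to remove it during active ingestion.

The collection can go ahead, with one precaution before the pools are extracted: confirm recovery of raffinose and stachyose spiked into spare aphid extract, using high-temperature GC or LC-MS if recovery is poor. Confidence in the sampling is high. Incomplete coverage is a credible risk with a routine GC program, although its size in these aphids is uncertain.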